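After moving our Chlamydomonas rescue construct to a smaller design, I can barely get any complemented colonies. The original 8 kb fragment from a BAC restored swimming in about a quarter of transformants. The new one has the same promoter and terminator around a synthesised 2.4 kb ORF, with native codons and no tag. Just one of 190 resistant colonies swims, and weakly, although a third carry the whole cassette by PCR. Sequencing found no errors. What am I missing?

You're most likely missing the introns. Chlamydomonas often expresses intronless transgenes very poorly, even with native codons, because introns boost expression and help counter silencing. About sixty intact cassettes yielding one weak swimmer fits that well.

I'd rebuild with the gene's own first one or two introns in their natural positions, most simply by joining the 5' part of the genomic clone to the rest of your ORF. Alternatively, insert the 145 bp RBCS2 intron 1 early in the ORF and then roughly every 400 to 500 bp. That adds under 1 kb, and the Intronserter web tool will choose suitable sites. If you can afford it, make both.

Two other causes are worth checking before you order:

- The ORF may follow an incorrect gene model. Sequencing only confirms that you got what you designed, whereas the BAC fragment works regardless of annotation. Compare the start codon and exon boundaries with current RNA-seq evidence or wild-type cDNA, and correct any differences.
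- You may have lost UTR or regulatory sequence. Align the two constructs, and restore any missing UTR and the native context around the start codon, making sure cloning hasn't introduced an upstream ATG.

To tell these apart, run RT-qPCR on six or so cassette-positive nonswimmers, a few genomic rescues and the untransformed mutant. Include DNase treatment and no-RT controls, since your transgene DNA looks just like cDNA. Little transcript above the mutant background points to introns or regulatory sequence, while normal levels point to the ORF or its translation. Don't take the one swimmer as proof that the ORF is right, as it could be a suppressor.

Transform the new versions alongside the 8 kb fragment and score about 96 colonies each. If neither rescues, go back to the genomic clone and shrink it by removing only the largest internal introns. For a quick early readout, grow some of each transformation in unshaken selective liquid and look for swimmers near the top.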